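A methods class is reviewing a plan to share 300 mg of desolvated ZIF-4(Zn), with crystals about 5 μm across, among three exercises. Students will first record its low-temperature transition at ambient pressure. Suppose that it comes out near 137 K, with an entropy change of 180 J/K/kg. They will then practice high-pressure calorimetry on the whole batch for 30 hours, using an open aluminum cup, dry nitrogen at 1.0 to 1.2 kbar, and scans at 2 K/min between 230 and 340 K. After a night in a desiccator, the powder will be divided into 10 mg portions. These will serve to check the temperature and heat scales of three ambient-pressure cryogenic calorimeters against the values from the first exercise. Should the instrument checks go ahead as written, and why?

The checks assume that the powder we divide up is still the material we measured at the start, so we need to consider what 30 hours under pressure might change.

Heat alone shouldn't trouble us, since 340 K is far below where ZIF-4 thermally amorphizes. Nor should signal size: each portion would give 137 K × 180 J/K/kg × 0.000010 kg, or about 0.25 J, which is easily measured.

We might also feel safe because the pressure scans stay well above 137 K. But that is the ambient-pressure transition temperature, and pressure favors the denser phase of an empty framework. Moreover, with an open cup, nitrogen can enter the pores. It may prop them open, but we would still be cycling a soft, gas-loaded framework at over a kilobar. That risks leaving retained gas, defects or some lasting structural change, any of which could shift the transition or reduce the fraction that transforms.

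Would the desiccator reset it? Nitrogen may well escape from 5 μm crystals overnight, and dry storage keeps water out, but neither guarantees structural recovery. Even repeatable high-pressure scans wouldn't show that the low-temperature transition had survived unchanged.

Could agreement among the three calorimeters reassure us? Unfortunately, all the portions share the same history. The instruments could agree perfectly while all reading low against our original heat value, and we might then miscorrect three good calorimeters. With the whole batch pressurized, we would have no untouched powder to settle the matter.

So we shouldn't go ahead as written. We should set aside 3 × 10 mg = 30 mg before the pressure exercise, sealed and dry, for the checks, leaving 300 − 30 = 270 mg for practice. We can reasonably expect the reserved portions to reproduce the first values under matching scan conditions. Damage to the rest remains uncertain, but we can be confident that avoiding the ambiguity is worth 30 mg.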